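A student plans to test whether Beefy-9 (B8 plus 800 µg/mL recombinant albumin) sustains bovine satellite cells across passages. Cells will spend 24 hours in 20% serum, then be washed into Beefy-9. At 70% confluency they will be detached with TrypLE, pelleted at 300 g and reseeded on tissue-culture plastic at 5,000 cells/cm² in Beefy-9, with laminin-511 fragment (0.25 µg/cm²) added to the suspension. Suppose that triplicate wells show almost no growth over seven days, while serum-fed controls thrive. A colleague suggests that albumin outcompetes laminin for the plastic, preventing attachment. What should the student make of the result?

Satellite cells must attach and spread before they divide. Serum supplies adhesion proteins such as vitronectin and fibronectin, but after passaging into Beefy-9 the cells depend largely on the added laminin reaching the plastic. Albumin also adsorbs to plastic, which is why it is used as a blocking agent, and it offers cells little to grip.

The colleague's suggestion is therefore credible. At roughly 0.2 mL of medium per cm², the laminin is at about 1 µg/mL, against 800 µg/mL of albumin arriving at the same time. Laminin fragments can work without precoating, but that cannot be assumed for these cells at this dose. The serum controls bring their own attachment factors, and all three test wells share the same handling, so neither rules out an attachment failure.

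The student should not yet conclude that Beefy-9 cannot sustain growth, because cells that never attached would give the same result. The next step is to reseed in Beefy-9 on bare and laminin-precoated plastic, and also in albumin-free B8 with albumin added the following day, keeping the laminin dose constant. A vitronectin-coated set would check whether laminin is simply a poor substrate. Attached cells should be counted at 24 hours and growth measured from that count. Rescue by precoating or delayed albumin would support the colleague, whereas well-spread cells that still fail to multiply would point to the medium.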